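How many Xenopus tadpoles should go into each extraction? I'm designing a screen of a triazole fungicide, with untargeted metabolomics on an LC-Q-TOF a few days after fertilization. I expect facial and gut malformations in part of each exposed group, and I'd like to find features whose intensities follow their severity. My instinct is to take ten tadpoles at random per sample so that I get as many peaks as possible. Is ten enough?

Ten may be more than you need, and picking them at random works against your question. A tube holding mild and severe cases gives one averaged profile with no single severity score to match.

In 120-hour zebrafish, badly malformed drug-exposed larvae differ metabolically from the others, and one larva can produce about as many features as ten after quality filtering. Labs have had mixed results on that coverage, and it isn't established for tadpoles, so try it with yours.

Use one clutch at your collection stage to make about five one-tadpole extracts and five ten-tadpole extracts. Run blanks, reinject both kinds, and dilute both. Look beyond the raw peak count to which features stand above the blank, respond to dilution and repeat well, and whether they include the metabolites you want.

If one tadpole covers those with acceptable variation, rear and score them individually and analyze 8–12 per condition, including normal and malformed animals. If it falls short, go up to the smallest pool that works, and fill each tube from one severity class.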